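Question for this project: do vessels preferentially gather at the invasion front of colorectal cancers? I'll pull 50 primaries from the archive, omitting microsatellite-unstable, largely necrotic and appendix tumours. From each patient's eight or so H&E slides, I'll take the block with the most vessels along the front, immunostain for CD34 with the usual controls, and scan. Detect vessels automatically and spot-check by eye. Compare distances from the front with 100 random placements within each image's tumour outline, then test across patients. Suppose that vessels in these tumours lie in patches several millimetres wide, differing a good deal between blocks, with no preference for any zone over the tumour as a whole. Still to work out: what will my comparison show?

Following the tissue from archive to scan, most steps look harmless. Storage and antigen retrieval can weaken CD34 staining, and fixation or section edges can make it uneven, but they would have to favour the invasion front consistently across patients to create a trend. Your controls and spot checks make a large effect of that kind unlikely. CD34-positive fibroblasts in adjacent bowel wall could add some false vessels, although staying inside the tumour outline limits this. The tumour exclusions narrow the population you describe without generating a spatial pattern.

The step that does more than its intended job is choosing the block. You are picking, from about eight, the one with the most vessels along the front, which is the very feature you then test. With patches several millimetres wide, some blocks will by chance have a rich patch at the front and others a poor one. The best of eight lies roughly 1.4 standard deviations above average if ranked perfectly, and even imperfect ranking on H&E will keep a good part of that. Because you suppose that blocks differ considerably, this is a substantial bias. The CD34 section is cut only micrometres from the H&E, so it contains the same patch and gives no independent sample.

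Your random placements account for the selected image's shape and total vessel number, but they never undergo the best-of-eight selection. Testing across 50 patients then makes matters worse, since each is biased in the same direction.

Your comparison will most likely show vessels significantly closer to the front than random, even though the tumours have no such preference. Choose at random among blocks containing an adequate front, without regard to vascularity, or analyse all such blocks and combine them within each patient. Keep the patient as the unit of testing, since patchiness alone will push individual images outside the random envelope. With that sampling, the average preference should be near zero.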